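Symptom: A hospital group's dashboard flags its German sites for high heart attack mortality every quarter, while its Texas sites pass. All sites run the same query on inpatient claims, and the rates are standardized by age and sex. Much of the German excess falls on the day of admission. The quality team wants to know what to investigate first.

Investigate how arrival deaths are billed. Texas sites may file them as outpatient emergency visits, which the query never sees, whereas German sites normally file them as admissions and so look worse.

Retrieve the Texas emergency deaths without admission that have infarction as the first diagnosis, and add them to both numerator and denominator. Failing that, exclude everyone admitted and discharged on one date, dead or alive, at every site, noting that this understates mortality. Display the original rates alongside. A persisting flag does not by itself prove poorer care.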